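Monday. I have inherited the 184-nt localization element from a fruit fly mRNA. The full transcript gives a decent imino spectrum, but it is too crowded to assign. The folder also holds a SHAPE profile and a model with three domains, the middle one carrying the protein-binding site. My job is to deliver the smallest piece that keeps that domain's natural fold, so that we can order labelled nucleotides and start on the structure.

My instinct is to cut at the drawn helix ends and trim until something breaks. But even probing-guided models can get stems wrong. And a misfolded fragment doesn't condemn shorter ones: a leftover strand may be pairing where it shouldn't, and cutting further could remove it. I need a plan that carries on through failures.

First I'll record a full-length 1D imino reference in 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K. The mild acidity helps noncanonical signals show. Every fragment gets those same conditions.

Next I'll take 10, 20, 30 and 40 nt off both ends together, continuing until I reach the middle domain. Anything added for transcription counts as part of the molecule.

I'll list gained and lost peaks separately. One clear new peak makes a fragment suspect. Flank peaks can go, but core peaks must stay, and for now I'll call a peak core if any shorter fragment shows it at its full-length position.

Then I'll mix the same primers to get asymmetric fragments at 10-nt spacing, deliberately including some shorter than my failures. Wherever native peaks come back, I'll look closer.

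If a longer neighbour has extra peaks and a shorter one lacks peaks, the answer may lie between them, although both fail. Starting from the shorter, I'll fix one end and extend the other one nucleotide at a time, then try shortening the fixed end. I mustn't economize with steps of two or three. One terminal residue can matter to a distant hairpin, and SHAPE won't warn me. Evidence for such sensitivity is limited to one RNA without magnesium, so my scan will show whether ours shares it.

I'll pick the shortest fragment with every core peak and nothing new, overlay its imino NOESY on the parent's, and test protein binding, since matching iminos don't prove identical tertiary structure. Only then will I assign, using models that fit the observed noncanonical pairs.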